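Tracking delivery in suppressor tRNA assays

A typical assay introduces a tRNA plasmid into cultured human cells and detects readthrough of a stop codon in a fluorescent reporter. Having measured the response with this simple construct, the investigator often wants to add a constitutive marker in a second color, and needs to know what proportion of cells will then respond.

The earlier proportion may not carry over. Although Pol III transcribes the tRNA and Pol II the marker, a strong Pol II cassette on the same plasmid can make responding cells severalfold rarer, potentially below 2% by 20 hours. Reversing the cassette is unlikely to help. Routine checks miss the loss, since marker-positive cells remain plentiful and the few responders are about as bright as usual.

Give the tRNA its own plasmid, check that backbone for Pol II resistance cassettes, and deliver the marker on another. Where one molecule is essential, test a weaker promoter and provisionally budget for tenfold fewer responders.

Before scaling up, compare the tRNA-only, combined and two-plasmid designs at equal copy numbers, balancing mass with promoterless DNA. A marker-only sample gives background, and an inactive cassette separates activity from size. Read early and at the endpoint, reporting the percentage of all live cells responding separately from their intensity.

This pilot matters because the evidence is limited to one cell line, closely spaced promoters and the first 20 hours, and preserved tRNA output with separate plasmids still needs confirming.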